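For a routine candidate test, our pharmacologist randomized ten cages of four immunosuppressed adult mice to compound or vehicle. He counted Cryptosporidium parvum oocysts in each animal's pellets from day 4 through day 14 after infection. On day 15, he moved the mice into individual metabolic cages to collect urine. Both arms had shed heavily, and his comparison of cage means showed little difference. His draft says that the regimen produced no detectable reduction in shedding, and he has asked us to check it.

The conclusion can stand. An apparently inactive drug warrants a second look if the animals lived alone while shedding was being measured. Such housing can suppress the control infection so much that a real benefit becomes hard to see.

The dates rule that out in this case. The last pellet was collected on day 14, and the mice were separated on day 15. Every count therefore came from an animal living in a group of four, and the heavy control shedding left ample room for improvement.

He should retain the standard analysis. That means averaging each mouse's counts across days, keeping any nonshedders, taking log(mean + 1), and comparing the five cage averages in each arm. He should present the confidence interval alongside the estimate, since it shows how large a benefit remains compatible with the data. If it excludes the reduction the project requires, he can set this regimen aside. His methods should give the group size and transfer date, but the urine collection provides no reason to rerun the test.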